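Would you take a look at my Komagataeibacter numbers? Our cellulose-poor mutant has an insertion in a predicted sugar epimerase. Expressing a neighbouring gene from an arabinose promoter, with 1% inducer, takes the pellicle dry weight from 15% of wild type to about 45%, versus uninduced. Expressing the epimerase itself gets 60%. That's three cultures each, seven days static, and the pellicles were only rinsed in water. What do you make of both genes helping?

I wouldn't conclude yet that both genes help. Both cultures got 1% arabinose, and comparing induced with uninduced can't separate the gene from the sugar. That is 10 g/l of extra solute, some of which stays in a rinsed pellicle and gets weighed along with trapped cells. Komagataeibacter can also oxidise arabinose, which may change pH, growth and real cellulose yield. An inducing sugar can even ease a sugar-metabolism defect by itself, with no obvious bypass on the pathway map. Whether that happens in Komagataeibacter is uncertain, and wild type can't reveal it, so the key control is the empty-vector mutant with arabinose. The epimerase's lead, 60% against 45%, could be true rescue on top of that background, but three cultures may not resolve it.

If the neighbour's effect is real, the likeliest explanation is that your insertion is polar and reduces its expression, so each construct repairs only part of the defect. Check whether it lies downstream on the same strand. Less likely, overexpressing it bypasses the epimerase, for example by increasing sugar nucleotide supply.

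I'd next grow wild type with empty vector, the mutant with empty vector and both rescue strains, each with and without 1% arabinose. Use five or six cultures with matched inocula, volumes and vessels, and record the final pH. Wash the pellicles in 0.1 M NaOH at 80 °C for an hour or two, repeating until white, then soak in water until neutral and dry to constant weight. Streak the starters on Congo red agar too, since spontaneous cellulose-negative variants arise readily, especially with shaking. If you kept the old pellicles, wash and reweigh them now as a quick check for trapped material, though a gain that survives washing could still come from the arabinose.

If the induced empty-vector mutant matches the neighbour strain, arabinose explains that result, and only the epimerase's margin above it counts as rescue. If both genes still beat that control, measure the neighbour's transcript in mutant and wild type by RT-qPCR, and express the two genes together. A reduced transcript and fuller rescue by the pair would support polarity. Should arabinose keep muddying things, use the native or a constitutive promoter, with an in-frame epimerase deletion as the decisive test.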